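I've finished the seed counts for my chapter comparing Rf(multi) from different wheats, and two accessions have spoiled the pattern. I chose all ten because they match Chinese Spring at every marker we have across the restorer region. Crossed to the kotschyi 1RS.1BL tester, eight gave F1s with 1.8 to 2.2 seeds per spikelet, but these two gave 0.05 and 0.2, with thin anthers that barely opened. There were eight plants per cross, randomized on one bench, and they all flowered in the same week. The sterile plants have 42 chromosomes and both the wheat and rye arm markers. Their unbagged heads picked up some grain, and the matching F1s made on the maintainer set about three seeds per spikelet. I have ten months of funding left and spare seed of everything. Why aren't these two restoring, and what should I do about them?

Most likely both carry a working Rf(multi), as your markers suggest. In kotschyi cytoplasm, a wheat can give a nearly sterile F1 yet restore normally in the first backcross, still with one copy of 1BS. The cause is unknown, though genetic background is plausible. Less likely, they have inactive or weak alleles, since a gene in this PPR cluster can be lost or altered while nearby markers stay identical. Your controls largely exclude environment, aneuploidy and general hybrid sterility, but cannot pin the failure on 1BS.

Keep both in the chapter, and resow now, since you have time for two generations under long days. Pollinate both sterile F1s and one fertile F1 with the maintainer, then score about 60 progeny each for the arm markers and bagged seed set, with the sterile tester and original F1s alongside. About half will inherit wheat 1BS. If these recover to the level of their counterparts in the control family, the restorer works. If they stay nearly sterile, a defect on that arm is likelier, pending further backcrosses and a second tester. You can also backcross each sterile F1 to its own accession, but fertility with two copies of 1BS would not establish a weak allele, since the background changes too.

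Meanwhile, freeze leaves, plus young anthers for expression work. If sterility persists, compare the candidate PPR genes in these two, two good accessions and Chinese Spring using copy-specific PCR and sequencing.

Write it up as you go, describing these as two accessions that restored poorly in the F1 with this tester. Judge their alleles only once the backcross counts are in.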